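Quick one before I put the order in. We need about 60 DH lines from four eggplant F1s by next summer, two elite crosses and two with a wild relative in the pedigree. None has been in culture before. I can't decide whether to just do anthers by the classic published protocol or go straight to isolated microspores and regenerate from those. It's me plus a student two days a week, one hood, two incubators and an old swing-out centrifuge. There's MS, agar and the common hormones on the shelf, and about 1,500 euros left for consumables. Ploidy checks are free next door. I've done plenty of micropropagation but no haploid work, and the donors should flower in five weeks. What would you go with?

I'd go with anthers, using the Dumas de Vaulx and Chambonnet protocol with a second induction medium alongside. It suits your skills and budget and gives embryos directly. Isolated eggplant microspores can be more productive, but they mostly give callus that needs a separate shoot regeneration step, which is a lot to learn against a deadline.

Order the ingredients or premixes for the published C and R media, since they differ from MS, plus zeatin riboside, Gelrite, 60 mm dishes, colchicine and lanolin. Check that you have kinetin and 2,4-D, and borrow some DAPI for staging. That should fit within your budget.

Use the first buds to match bud size to stage for each F1, aiming for vacuolate microspores and including a slightly younger class. Remove the filaments and plate on C medium, commonly with 5 mg/l each of 2,4-D and kinetin. Give them eight days at 35 °C in darkness, then move to 25 °C with light. On day 12, transfer to R medium with 0.1 mg/l kinetin. Embryos usually appear from the second month and go onto hormone-free medium. Keep one incubator at each temperature, and strip fruit from the donors to keep good buds coming.

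Some genotypes only callus on C, yet can give embryos within a month on 2.2 g/l MS with vitamins, 15 g/l sucrose, 2 mg/l zeatin riboside and 7 g/l Gelrite, with the same heat treatment. It may not suit your crosses, so split the first platings between both media, with at least three dishes of 15 anthers each per F1, and score embryos and callus separately.

Genotype is the big unknown, so plate about 300 anthers per F1 and keep plating weekly, shifting effort once you see which respond on which medium. Budget for 4,000 to 6,000 in total, and aim for about 100 plants to cover losses. The wild crosses may lag, so check their pollen viability early.

Check ploidy on everything. Treat haploids with 0.5% colchicine in lanolin on the axillary buds for 48 hours in darkness, handling it as a serious toxin, and remove the shoot tip. Confirm diploid regenerants with markers, as some may be somatic. Doubling and seed set add several months, so next summer may mean plants rather than seed.

I'd try microspores only for a cross that gives nothing on either medium after about 1,000 well staged anthers, and self each F1 now as a fallback.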